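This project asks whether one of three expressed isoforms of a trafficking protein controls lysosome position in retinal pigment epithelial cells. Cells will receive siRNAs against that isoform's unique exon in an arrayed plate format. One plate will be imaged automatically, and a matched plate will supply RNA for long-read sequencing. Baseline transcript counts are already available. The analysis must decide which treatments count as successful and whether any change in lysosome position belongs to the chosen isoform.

A conventional analysis would merge the siRNAs into one treatment group and treat the untargeted isoforms as constant. However, an siRNA often shifts isoforms it does not match, reproducibly and in a direction particular to that siRNA. Merging can cancel opposing shifts and make the siblings look untouched. We will therefore estimate every isoform under every siRNA.

1. We will expect each sibling to lie above, below or sometimes at control, generally closer to it than the target. Existing evidence covers few genes and gives no numerical range, so a pilot will establish the shifts and the read depth needed to see them.

2. We will aim for four separately delivered siRNAs per isoform. Each of three independent transfections will include an all-isoform pool, a non-targeting control and an additional independent control transfection.

3. Counts will be normalized across the transcriptome. Within-gene percentages alone are unsuitable, because removing the target inflates the siblings' shares even when their abundance is unchanged.

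4. Dividing by control abundance will give T for the target and a separate S for each sibling. We will report these and each T/S. Shifts that recur and exceed variation between controls will be considered real.

5. Shared-region qPCR will provide an independent check. Its relative level should approximate the sum of the three relative isoform levels, each weighted by its baseline fraction.

6. A treatment will qualify if the target declines against both the control and its siblings. Sibling movement alone will not exclude it. Comparable declines in all three will be labeled whole-gene knockdown.

7. Lysosome position will be compared with T, each S and each T/S. We will attribute an effect most confidently if it persists across opposite sibling shifts and differs from the sibling knockdowns. Otherwise, sibling and off-target explanations will stay open. A negative result with the pool will not rule out an isoform-specific role.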